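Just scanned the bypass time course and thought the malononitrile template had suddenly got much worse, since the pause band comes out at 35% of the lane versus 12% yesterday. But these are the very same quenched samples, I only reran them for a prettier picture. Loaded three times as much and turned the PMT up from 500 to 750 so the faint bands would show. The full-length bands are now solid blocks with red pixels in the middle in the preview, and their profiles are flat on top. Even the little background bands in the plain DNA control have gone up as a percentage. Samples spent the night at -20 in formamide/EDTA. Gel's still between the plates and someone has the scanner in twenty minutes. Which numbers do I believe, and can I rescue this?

Believe yesterday's 12%, provided that scan was unsaturated. Today's full-length bands have saturated the detector, so they're undercounted and every other band's share is inflated. Your samples should be fine, and there's time to rescan.

1. Leave the gel between the plates and do a quick scan at 500 V.
2. With triple the load, you may need 400 to 450 V. Lower it until there are no red pixels or flat tops.
3. Scan at full resolution, save the raw file and quantify with yesterday's background method. Expect roughly 12%.

If the bands remain distorted or merged, rerun at the original loading. Keep the 750 V image only for showing faint bands, since software can't recover clipped signal.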